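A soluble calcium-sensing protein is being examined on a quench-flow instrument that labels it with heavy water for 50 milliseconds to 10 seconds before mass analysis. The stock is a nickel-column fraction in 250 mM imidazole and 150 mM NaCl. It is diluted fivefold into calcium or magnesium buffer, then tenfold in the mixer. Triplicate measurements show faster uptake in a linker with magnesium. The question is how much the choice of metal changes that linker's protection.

Remove the imidazole before comparing the metals, by dialysis or size exclusion into each target buffer. Hold the other components constant and confirm that the protein still binds its ligand. The reason follows from what each measurement contains.

Carryover equals stock concentration divided by cumulative dilution. Imidazole is therefore 50 mM during equilibration and 5 mM during labeling, while sodium is 30 mM and 3 mM.

For one peptide at one time, let U be uptake without imidazole and a be the change that imidazole causes in that state. The measured uptakes are:

D(Mg) = U(Mg) + a(Mg)

D(Ca) = U(Ca) + a(Ca)

Subtraction gives:

ΔD = [U(Mg) − U(Ca)] + [a(Mg) − a(Ca)]

The first bracket is the answer sought, and the second is bias. Equal dilution makes the concentrations equal, but the bias vanishes only if the responses are equal. Averaging replicates leaves it intact, and showing that a(Ca) is zero says nothing about a(Mg).

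Four unknowns require four conditions. Label exchanged protein in each metal, both without imidazole and with it restored to the calculated concentrations at matched pH. Then, for every peptide and time:

Bias = ΔD(with imidazole) − ΔD(without imidazole)

Variances of independent means add, so the standard error is √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates. Judge the bias against this error, preferably at consecutive times.

Only the difference that survives removal belongs to the metal swap. One that disappears and returns on add-back depends on imidazole. Until that is tested, report the linker's uptake change with the residual concentrations and leave its cause open.

The algebra is general, but evidence for a one-sided imidazole response is limited to one transporter in detergent. These four conditions will show whether simple dilution is acceptable for this sensor.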